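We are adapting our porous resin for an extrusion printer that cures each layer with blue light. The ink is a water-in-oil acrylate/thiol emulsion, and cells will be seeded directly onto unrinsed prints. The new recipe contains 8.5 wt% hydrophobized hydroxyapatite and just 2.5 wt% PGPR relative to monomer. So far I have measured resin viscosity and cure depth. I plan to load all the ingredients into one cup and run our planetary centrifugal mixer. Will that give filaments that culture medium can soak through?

Hold the PGPR back until just before the final portion of water. If it meets the particles at the outset, it can keep a stable emulsion from forming, probably by changing their wetting. If it follows all the water, your low dose may leave filaments full of sealed cavities.

Use the planetary mixer only to disperse particles and photoinitiator in the resin, as it may fail to emulsify with particles present. Thin the PGPR with its own mass of your recipe's thiol. Divide the aqueous phase, 1% w/v calcium chloride at about 68% of ink volume, into thirds. Working away from blue light, shake in two thirds, one at a time, using 25-second bursts. Add the thinned PGPR and the remaining third, shake until even, and load the cartridge.

Support for this sequence comes from redox curing, and experience varies between labs. Print inks with equal PGPR added first, before the last third, and last. Snap the cured filaments and look for pore windows by electron microscopy before seeding anything.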